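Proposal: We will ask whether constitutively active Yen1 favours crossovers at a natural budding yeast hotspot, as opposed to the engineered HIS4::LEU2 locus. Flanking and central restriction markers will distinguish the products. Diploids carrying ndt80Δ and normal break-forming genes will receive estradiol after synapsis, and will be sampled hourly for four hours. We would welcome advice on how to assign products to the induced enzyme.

Review: The measurement will be made while the process that generates the substrate is still running. In such a design, an untreated sample is a fair baseline only if the background proceeds equally with and without treatment. An enzyme that takes over the background's raw material violates that condition, and gets too little credit for whichever product the background makes.

Breakage persists in ndt80Δ cells, and at HIS4::LEU2 it keeps adding noncrossovers. Subtraction there makes unbiased Yen1 look crossover-specific, probably because it also cleaves immature intermediates bound for that fate. The size of the error at your locus is unknown, but it could pass for an interesting difference between natural and engineered hotspots. Rising noncrossovers in an uninduced pilot would show that the risk is present.

I recommend building in a way to halt breaks once junctions have formed normally. Tag Rec104, which breakage requires, with FRB in an anchor-away background. Deplete it from nuclei with 1 µg/mL rapamycin when 80–85% of cells show complete Zip1 synapsis. An hour is a reasonable first wait, but verify it at this locus, where junctions and both products should flatten with rapamycin alone. After that point, add 4 µM β-estradiol, and report the rise in crossovers divided by the rise in noncrossovers, both measured from induction within the doubly treated culture.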